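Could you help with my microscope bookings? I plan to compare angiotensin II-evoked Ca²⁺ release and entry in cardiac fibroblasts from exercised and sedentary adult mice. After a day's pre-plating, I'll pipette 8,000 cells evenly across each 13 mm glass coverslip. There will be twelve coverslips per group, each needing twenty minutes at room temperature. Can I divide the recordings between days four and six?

Your timetable treats the days on glass as storage. Living material keeps adjusting to where it is kept, and arrives at the assay already changed. Worm researchers meet this when they rear animals warm to keep a fluorescent reporter visible. A later heat shock then produces hardly any large stress granules in the gonad core, possibly through acclimation, so a convenience for imaging removes the thing to be imaged.

Your convenience is well-separated cells, about 60 per mm². At that spacing these fibroblasts become myofibroblast-like within about five days, though we don't know how. Release shrinks and entry can disappear, so your groups could look alike even if exercise matters. I wouldn't count on day four being early enough.

Reserve time on plating day to seed 10,000 pre-plated cells in a 10 µL drop per dry coverslip, leave them humidified for 1–2 hours, and gently top up. Record inside the patch, above about 300 cells/mm², at similar densities in both groups. You can then use both days, provided that each includes equal numbers from each group and serum is withdrawn at least 24 hours beforehand, for the same duration throughout.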